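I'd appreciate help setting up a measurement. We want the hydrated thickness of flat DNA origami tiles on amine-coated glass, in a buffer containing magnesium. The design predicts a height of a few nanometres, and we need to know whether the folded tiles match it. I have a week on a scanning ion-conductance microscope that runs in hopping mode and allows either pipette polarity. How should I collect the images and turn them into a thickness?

First find out whether the height depends on voltage. With gel-phase lipid bilayers on mica in DC mode, the charge difference between layer and support distorts steps by nanometres, and averaging opposite polarities does not fix it. Hopping mode is probably affected too, and your tiles need their own check.

1. Image one tile edge at +100, −100 and again +100 mV, pipette relative to bath. Wait 2–5 minutes after each switch. A reversible change points to the artifact, and failure to return suggests drift or sample change. Matching heights can still both be low.
2. If tiles lie flat on one another, measure that step, since identical surfaces cancel the offset.
3. For height above the glass, arrange atomic force microscopy in your buffer at about 100 pN. Charge can affect this too, so compare with the expected molecular height.

If the artifact appears and neither route is possible, first try subtracting the tile-minus-glass standoff difference, simulated for your pipette and effective surface charges. Report that as an estimate until checked against a known thickness.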